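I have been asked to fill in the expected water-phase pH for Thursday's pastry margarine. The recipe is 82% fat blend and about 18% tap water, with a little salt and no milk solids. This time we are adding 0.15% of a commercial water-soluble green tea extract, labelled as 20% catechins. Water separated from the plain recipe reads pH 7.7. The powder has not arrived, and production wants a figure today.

Most people would start with the catechins, whose pKa values near 8 suggest pH 6 to 7. But that leaves four fifths of my powder unaccounted for. Catechins keep best near or below pH 4, so the supplier has reason to add acid, and a few percent could exhaust our tap water's bicarbonate. The calculation could be two or more units too high.

The extract goes into the water, so I divide 1.5 g per kilogram by 0.18 and get about 8 g/L. For this kind of preparation at that strength, I will enter roughly pH 4.3, marked provisional. The evidence behind that figure is narrow, and added acid is only an inference, so our brand could lower the pH much less.

Today I will ask the supplier about acidulants, carriers and solution pH. When the lot arrives, I will measure it at recipe strength in our process water. On Thursday I will melt the margarine at 80 °C, draw off the water and read it at room temperature beside the plain recipe.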